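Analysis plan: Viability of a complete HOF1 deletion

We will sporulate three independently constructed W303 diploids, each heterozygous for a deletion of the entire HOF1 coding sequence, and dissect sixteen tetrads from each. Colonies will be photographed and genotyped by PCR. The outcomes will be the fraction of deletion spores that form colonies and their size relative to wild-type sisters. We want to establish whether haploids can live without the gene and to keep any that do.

Viability will be judged from spores dissected directly onto supplemented synthetic medium with 2% glucose and held at 25 °C for up to a week. The customary YPD plate is unsuitable because W303 hof1Δ spores can all die on it at 25 °C, although most grow on synthetic medium. Recovery will be calculated as confirmed mutant colonies divided by twice the number of tetrads. Small colonies are expected and will count as viable. Absence on YPD will not count as evidence of essentiality. Confirmed deletion haploids will establish viability and will be maintained on synthetic medium at 25 °C.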